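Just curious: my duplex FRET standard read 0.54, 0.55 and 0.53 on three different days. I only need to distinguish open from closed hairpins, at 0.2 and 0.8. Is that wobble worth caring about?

No, that is good reproducibility. Your readings sit within 0.01 of their mean, while the hairpin states are 0.6 apart, sixty times as much. Small differences in alignment, focus and background easily account for it.

A threshold near 0.5 will separate open from closed on any of those days. Keep running the standard each session, and check channel registration and correction factors if it shifts by about 0.05 or drifts steadily one way.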